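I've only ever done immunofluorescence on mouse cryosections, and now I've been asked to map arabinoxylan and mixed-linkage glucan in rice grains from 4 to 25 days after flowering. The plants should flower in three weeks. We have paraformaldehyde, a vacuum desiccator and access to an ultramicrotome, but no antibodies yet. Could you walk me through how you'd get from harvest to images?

I'd use LR White sections, since starchy grain cryosections poorly. Order resin and antibodies now: rat LM11 for arabinoxylan, mouse BG1 for mixed-linkage glucan, and cross-adsorbed secondaries recognizing rat IgM and mouse IgG.

1. Tag spikelets at flowering and harvest at 4, 8, 12, 18 and 25 days from three or more plants.
2. Dehusk and cut 1 mm slices under 4% paraformaldehyde in PBS. Just nick the ends of milky grains. Apply gentle vacuum for 30 minutes, then refrigerate overnight.
3. Rinse, dehydrate through 30 to 100% ethanol, and infiltrate with increasing resin concentrations, allowing a week for older grains.
4. Polymerize in full, sealed gelatin capsules at 55°C for 24 to 48 hours.
5. Dry 1 µm sections onto coated slides. They need no permeabilization, but swell the walls with 2 M urea for 30 minutes, then wash.
6. Block with 3% BSA, then apply LM11 (1:10) and BG1 (about 1:100) overnight at 4°C.
7. Wash, add secondaries (1:200, one hour), wash again, counterstain with Calcofluor and mount.
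8. Image all ages at identical settings, alongside no-primary controls and sections digested with xylanase or lichenase.

Before trusting a negative LM11 result, pretreat neighboring sections with arabinofuranosidase or lichenase, since side chains and glucan can hide its epitope. Neither removes acetyl groups, which may also mask it, so test whether your rice needs alkali at each age. After the urea, try 0.1 M NaOH for 30 to 60 minutes at room temperature, then wash until neutral. If more walls label, use it for your arabinoxylan map.

Practice on spare grain while you wait, and lengthen infiltration if the centers crumble.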